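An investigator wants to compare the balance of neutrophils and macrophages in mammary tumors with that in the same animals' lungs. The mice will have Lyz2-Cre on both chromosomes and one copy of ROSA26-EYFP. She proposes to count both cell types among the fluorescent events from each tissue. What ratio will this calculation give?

A cell enters the count only if it is both present and detectably labeled. Let a digest contain N neutrophils and M macrophages, with labeled fractions a and b. The fluorescent counts are aN and bM, so:

Observed ratio = (N/M) × (a/b).

The ratio is correct only when a equals b. In at least one mammary tumor model, with a stabilized β-catenin allele also present, a is roughly one fifth, while b is roughly one half, as it is for monocytes. The tumor ratio then comes out at about two fifths of its true value.

Lung cannot supply the correction, because its neutrophils are labeled more often and its alveolar macrophages nearly always. Nor can published fractions, which differ from one laboratory to another.

To obtain a and b, divide YFP-positive cells by all live cells in each surface-defined population. Use about three endpoint mice per genotype, identical tissue processing, and matching thresholds from a Cre-negative tumor bearer. Those denominators are N and M themselves, so she should compare tissues using the surface-marker counts.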